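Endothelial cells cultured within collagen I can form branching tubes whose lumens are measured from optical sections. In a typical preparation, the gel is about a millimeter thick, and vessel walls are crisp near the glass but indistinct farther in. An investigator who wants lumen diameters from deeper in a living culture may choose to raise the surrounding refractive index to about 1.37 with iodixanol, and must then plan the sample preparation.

Introduce iodixanol only after the collagen has gelled. Although it seems a passive optical additive, it interferes with the fibril assembly that solidifies unmodified collagen. About 22% w/v is needed to match cells, and roughly a seventh of that can keep a neutralized solution fluid at 37°C. The triple helix survives, and dialysis restores the capacity to gel.

Cast cells and collagen in an iodixanol-free mixture, warm for 30–60 minutes until firm, and culture as usual. Before microscopy, apply isotonic medium containing 22% iodixanol and renew it two or three times. A 1 mm layer needs an estimated hour to equilibrate, and doubling the thickness quadruples the wait. The imaging bath must contain the same concentration.

This sequence rests on limited evidence, and established fibrils may not be wholly unaffected. Validate it by tilting cell-free samples that are untreated, premixed or soaked after setting, and confirm gel integrity and cell health over a full session. Where the additive must be present during casting, substitute a covalently crosslinked collagen resin, which may not be fibrillar.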